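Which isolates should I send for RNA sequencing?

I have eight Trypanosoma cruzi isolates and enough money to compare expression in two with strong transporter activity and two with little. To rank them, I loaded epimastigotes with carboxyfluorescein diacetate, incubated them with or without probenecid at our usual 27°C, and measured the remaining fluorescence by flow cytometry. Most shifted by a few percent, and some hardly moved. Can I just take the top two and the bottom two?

Picking the extremes is standard, but your bottom two may be false negatives. At 27°C, probenecid can barely shift epimastigotes that respond clearly at 37°C, probably because warm controls clear dye faster. The response can be several times larger, so your present ranking could be mostly noise.

Before paying for sequencing, retest every isolate at 37°C with a parallel 27°C set. Load a million cells in RPMI with 5 µM dye for 30 minutes, reserve some on ice, wash, and allow 30 minutes of efflux before chilling. Include inhibitor in both incubations, titrating around 7.5 mM probenecid, since 5 mM or less can miss the effect. Confirm with 600 µM indomethacin and 200 µM MK-571 in separate tubes.

Gate at the 95th percentile of each isolate's vehicle control at each temperature, then subtract that control's positive percentage. Check viability at 37°C and loading in the reserved cells.

Choose isolates that are reproducibly high or low at 37°C, using the cooler set to describe activity at insect temperature. The benefit of warming rests on one strain, so compare both sets before committing.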